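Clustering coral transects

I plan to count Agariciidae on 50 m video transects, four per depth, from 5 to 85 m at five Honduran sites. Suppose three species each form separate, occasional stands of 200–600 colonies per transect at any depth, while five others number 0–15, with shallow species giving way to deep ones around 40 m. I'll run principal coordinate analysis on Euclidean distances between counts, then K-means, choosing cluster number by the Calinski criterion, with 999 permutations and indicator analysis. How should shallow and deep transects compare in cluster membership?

I first want to know what this distance will respond to. Euclidean distance and K-means suit variables with comparable spreads and roughly compact groups. Principal coordinate analysis on Euclidean distances just rotates the data, so it preserves any imbalance in the raw counts.

Here that imbalance is enormous. A stand of 400 colonies contributes about 160,000 to the squared distance from a transect without one. Complete turnover among the five sparse species contributes at most 5 × 15², or 1,125, and usually much less. Even two stands of the same species, with 200 and 600 colonies, lie far further apart than typical shallow and deep transects. Although stands are only occasional, I would expect them to supply nearly all the variance, so K-means gains much more by separating or subdividing them than by splitting at 40 m.

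I doubt that the later steps would rescue this. The Calinski criterion rewards the same sums of squares, and permutations do not change the weighting. Indicator analysis would probably identify the three stand formers convincingly, making the result look sound while the depth turnover went unnoticed.

I therefore expect shallow and deep transects to share clusters. The likeliest pattern is one large cluster of transects without stands, spanning all depths, plus roughly three small clusters defined by stand species, possibly subdivided by stand size. That would not be evidence against depth zonation. To recover the change around 40 m, I would use presence-absence or strongly transformed counts, such as fourth roots with Bray-Curtis, and also analyse the five sparse species separately. Hellinger transformation alone would still leave stand transects dominated by one species. I would then test depth directly, with permutations respecting sites and the grouping of transects.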